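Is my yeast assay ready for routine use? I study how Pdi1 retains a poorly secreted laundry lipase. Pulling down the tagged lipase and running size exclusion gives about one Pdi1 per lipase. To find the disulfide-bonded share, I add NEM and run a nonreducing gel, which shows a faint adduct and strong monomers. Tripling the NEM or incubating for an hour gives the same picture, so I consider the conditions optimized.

That plateau only shows that NEM has finished with the thiols it can reach. Each Pdi1 active site has a second, resolving cysteine that releases bound partners. If it is sheltered inside the folded complex, it can survive blocking and attack the linkage when SDS opens the structure, even with NEM around. A mostly covalent complex can then look mostly dissociated. Burial is an inferred explanation, and your lipase might really bind noncovalently, so test it.

Replace the resolving cysteine with alanine in each site separately, keeping an isomerase that does not co-purify available if folding suffers. Treat mutant and wild-type complexes with 20 mM NEM for 10 minutes at room temperature, then heat in SDS at 95°C for 5 minutes. From equally loaded lanes, compute 1 − (nonreduced lipase monomer ÷ reduced lipase monomer).

If one mutant gives far more adduct at the original mobility, your routine assay is probably destroying bonds. Quote its result as "at least this much", together with the co-purification ratio and the mutant result. Bear in mind that the mutation can also prolong a naturally fleeting bond.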